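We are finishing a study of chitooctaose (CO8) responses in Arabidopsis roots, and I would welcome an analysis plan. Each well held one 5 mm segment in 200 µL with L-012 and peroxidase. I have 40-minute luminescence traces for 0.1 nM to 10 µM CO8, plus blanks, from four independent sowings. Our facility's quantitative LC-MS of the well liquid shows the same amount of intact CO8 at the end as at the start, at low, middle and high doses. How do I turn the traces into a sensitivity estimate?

You can fit these data directly against the applied concentrations. That approach becomes misleading when root chitinases remove the elicitor during the assay, as with Medicago, where roughly half can vanish in 10 minutes. The remedy then is 1 mM acetazolamide, started 30 minutes early and maintained alongside CO8. Your LC-MS shows that CO8 lasts through the recording under your conditions, so the inhibitor would add possible side effects with no loss to prevent.

1. Plot all the traces and confirm that they capture the rise and fall of the burst. Exclude wells only for documented technical faults, such as a missing segment.
2. On each plate, average the wells without CO8 at every time point and subtract that trace from the others.
3. Integrate the corrected signal over the same 40 minutes for every well. Peak height is also usable, but choose your measure before fitting.
4. Average replicate wells at each dose within a sowing, and plot those means on a logarithmic dose axis. Check that the response levels off at both ends. If it does not, widen the range before quoting a midpoint.
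5. For each sowing, fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), letting the Hill slope h vary. Look for patterns in the residuals, and use weighting if scatter grows with the signal.
6. Average the four log EC50 values, calculate a 95% confidence interval using the t distribution with three degrees of freedom, and convert back to concentration units.
7. Present that EC50 with the slope and maximum response. Include the tissue amount, well volume and LC-MS measurements in your methods, since CO8 stability could differ in another setup.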